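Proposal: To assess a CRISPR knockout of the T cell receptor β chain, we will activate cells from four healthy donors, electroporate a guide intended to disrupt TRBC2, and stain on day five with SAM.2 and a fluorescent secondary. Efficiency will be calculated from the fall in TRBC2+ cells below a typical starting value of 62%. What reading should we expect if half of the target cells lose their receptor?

Review: Success is being scored as the disappearance of a signal. In any such assay, a cell that stains too faintly looks just like one that has lost its target, so poor detection flatters the treatment.

Perfect staining would give about 31%. But indirect SAM.2 staining can miss TRBC2+ cells, and if it missed a third you would read about 21% and claim two-thirds knockout. Activation can lower surface receptor too.

The count depends on the anti-TRBC2 clone, and since the undercount isn't found consistently across laboratories, measure your reagent's performance instead of applying a correction factor. Co-stain resting cells from several donors with conjugated anti-TRBC1 (JOVI.1). Require two distinct clusters and no more than about 3% double negatives among live, single CD3+TCRγδ− cells, trying JX1.1 or KFNM if needed. Then use that dual stain on edited and mock-edited cells from each donor, retaining CD3-negative cells because knockouts lose surface CD3. Normalising to single positives will not cure missed staining. Nor should you infer TRBC2 from TRBC1 negativity, which requires healthy, unedited resting cells with two clean peaks.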